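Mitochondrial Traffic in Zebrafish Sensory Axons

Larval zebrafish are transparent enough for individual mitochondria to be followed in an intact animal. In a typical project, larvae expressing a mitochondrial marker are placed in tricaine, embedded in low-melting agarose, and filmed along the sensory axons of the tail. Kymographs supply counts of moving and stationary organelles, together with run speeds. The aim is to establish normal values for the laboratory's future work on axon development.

Such recordings come from an animal that has been both drugged and mounted, and either treatment may affect its organelles. Simply averaging them builds those effects into the baseline. In C. elegans touch neurons, 3 mM levamisole roughly doubles the moving fraction of mitochondria yet lowers anterograde speed, so one drug can bias two measures in opposite directions. That evidence is narrow and does not predict what tricaine does in fish.

To find out, prepare stage-matched larvae with restraint alone, drug with minimal mounting, and drug plus identical restraint, as welfare approval permits. Fix the axonal region, movie length, and movement threshold, checking that jitter stays below the threshold and faint mitochondria remain visible. Calculate moving divided by total for each larva, then apply analysis of variance with corrected pairwise tests. Examine speed and flux separately by direction.

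Where the methods disagree, a combined group resembling the drug group implicates tricaine, while one resembling restraint alone implicates mounting. Prefer drug-free baselines where feasible, and never pool treated with untreated larvae.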